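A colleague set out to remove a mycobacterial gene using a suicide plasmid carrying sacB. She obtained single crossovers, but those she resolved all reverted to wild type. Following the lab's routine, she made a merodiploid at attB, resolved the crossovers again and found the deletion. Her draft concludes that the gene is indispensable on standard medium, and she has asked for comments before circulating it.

Colonies on a sucrose plate are the survivors of recombination, growth in a mixed culture and counterselection. A spare gene can help mutants through that process even when they would grow well alone without it. How often this misleads is unknown, but it can happen, and she can check her own gene directly.

I recommend one more experiment, using her confirmed deletion strain. She should displace the integrated plasmid with an empty attB vector bearing a different marker, alongside an equal amount of the same vector containing the gene. The plates should contain standard medium with just the incoming antibiotic and be kept long enough for slow growers. She should then screen for loss of the old marker and establish by PCR and Southern blot that putative nulls lack any intact copy.

If verified replacements per microgram are similar, her conclusion is wrong and she has the knockout she wanted. If only the control gives replacements, her conclusion is well supported. Scarce nulls call for suppressor sequencing, while no replacement by either vector calls for depletion. Until then, "indispensable" should come out.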